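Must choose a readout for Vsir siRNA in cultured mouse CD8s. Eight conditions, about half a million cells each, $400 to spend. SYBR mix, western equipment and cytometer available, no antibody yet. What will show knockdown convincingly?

I'd use flow cytometry, which shows both the depth and uniformity of protein loss. Buy a small vial of PE or APC anti-mouse VISTA, such as MIH63, which should fit your budget. Keep all conditions equally dense, at roughly 3 million/mL or more (about 150 µL each in a 96-well plate), since dilute cultures can lose surface VISTA overnight, hiding any knockdown. That threshold may vary, so first check that untreated cells stain clearly on your intended harvest day.

Stain 100,000 to 150,000 cells at 48 to 72 hours with a viability dye. Compare FMO-subtracted median fluorescence against non-targeting siRNA, ideally with two independent siRNAs across three cultures. Fresh splenic myeloid cells make a good positive control.

Freeze the remainder in RNA lysis buffer. If you have reverse transcription reagents, SYBR qPCR with intron-spanning primers and two reference genes provides cheap confirmation, and becomes your main readout if staining is dim. Skip the western, given your limited cells.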